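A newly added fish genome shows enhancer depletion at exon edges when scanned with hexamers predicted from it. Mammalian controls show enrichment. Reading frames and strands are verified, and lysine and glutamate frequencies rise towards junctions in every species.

My best bet is the fish hexamer set. Lysine and glutamate codons are purine-rich and resemble classic enhancers, so their rise towards junctions suggests that the fish has the usual signal and your predicted set is missing it. A C-rich, A-poor set can favour amino acids avoided near junctions, making normal edges look depleted.

The quickest test is to scan the fish exons with the mammalian hexamers, and the mammalian exons with the fish set. If depletion follows the fish set, look at the prediction. If fish exons are depleted with both, look at the exons and the baseline. In order of likelihood, I'd consider these causes:

- The prediction may have selected the wrong motifs. Check that the set is A-rich and C-poor relative to coding sequence, looking separately at fish-only hexamers and those shared with mammals. Then rank-correlate each amino acid's codon over-representation in the set with the slope of its frequency against distance from the junction. A sound set should give a negative correlation. A reversed score or swapped foreground and background would select the opposite class, while an exon versus intron comparison can simply pick up GC-rich coding sequence. Check the labels, then predict again with a composition-matched background and score held-out genes.
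- The training data may be poor. If your method contrasts weak and strong splice sites, mammalian scoring models or doubtful gene predictions can blur the groups. Retrain on fish internal exons with canonical, RNA-seq-supported junctions, since a correct frame doesn't guarantee a correct boundary.
- The baseline may create the dip. Plot raw hits per available hexamer window, excluding the three bases nearest the junction and any masked sequence. If that rises but observed over expected doesn't, your null is absorbing the signal, as a protein-preserving shuffle can when the rise comes from amino acid choice.

If the prediction remains unreliable, use the human RESCUE-ESE set and, separately, the shared hexamers across all species, and say so. Neither is proven in fish, so run the same slope check first. Avoid the zebrafish RESCUE-ESE set, which is itself mostly C-rich and A-poor. Report your fish-only motifs separately, as some could be real enhancers. I'd only consider real depletion if it holds with independent sets and in a related fish. Even then, check whether synonymous choices, such as AAA versus AAG for lysine, shift near junctions before drawing conclusions about splicing.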